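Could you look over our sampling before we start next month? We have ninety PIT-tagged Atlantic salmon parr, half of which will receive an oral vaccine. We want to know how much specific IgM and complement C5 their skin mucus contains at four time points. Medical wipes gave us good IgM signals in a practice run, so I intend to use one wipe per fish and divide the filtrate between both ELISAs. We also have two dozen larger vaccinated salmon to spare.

Keep wipes as your IgM candidate, but try gauze for C5. Wipes can release IgM well while retaining C5, so your practice run says nothing about the second assay. Gauze tends to do the opposite, and cotton loses both. Treating all fish alike might preserve the group ranking, but C5 would be understated and weak samples could vanish.

The evidence is limited to a few products, so test yours first. Scrape about twenty spare fish and make three 300 µL aliquots from each. Load them into 0.45 µm centrifugal filters with wipe, a comparable amount of gauze, or nothing. Spin for ten minutes at 13,000 × g and 4°C. Run both ELISAs with reference curves, keeping each fish's aliquots together. Divide each absorbent concentration by its control and multiply by 100. For each protein, choose the material whose recovery stays high from weak samples to strong ones. A nonsignificant loss alone does not prove full recovery.

Check that gauze draws enough liquid from live parr without damaging skin. Then give each material its own fixed, untouched patch and its own tube, labelled by analyte.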